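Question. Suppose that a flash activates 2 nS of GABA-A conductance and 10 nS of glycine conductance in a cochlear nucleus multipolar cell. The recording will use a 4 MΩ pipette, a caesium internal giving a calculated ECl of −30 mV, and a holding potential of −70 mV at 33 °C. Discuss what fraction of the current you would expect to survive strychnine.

Model answer. Two quantities are being compared at a single operating point. Wherever that is done, the outcome reflects how well the point suits each, as well as their true sizes. An eggplant line can thus appear unable to make pollen-derived embryos simply because it was tested only on a medium that suits other lines.

Here the receptors stand for the lines and voltage for the medium. If both reverse at −30 mV, they pass 80 and 400 pA, and one sixth survives. But if GABA reverses at −65 mV and glycine at −50 mV, they pass 10 and 200 pA. About 5% survives, and the GABA/glycine ratio is understated fourfold.

The solutions alone cannot tell us which applies. Even in a dialysed cell, these currents can reverse 10–15 mV apart and 30 mV or so below ECl. The mechanism is unresolved and the observation varies between laboratories, so it must be checked cell by cell.

I would measure current-voltage relations from −105 to +15 mV before and after strychnine, verifying the remainder with gabazine. Having corrected for junction potential and series resistance, I would isolate glycine by subtraction and compare slopes at −60 mV. These should give a GABA share near one sixth.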